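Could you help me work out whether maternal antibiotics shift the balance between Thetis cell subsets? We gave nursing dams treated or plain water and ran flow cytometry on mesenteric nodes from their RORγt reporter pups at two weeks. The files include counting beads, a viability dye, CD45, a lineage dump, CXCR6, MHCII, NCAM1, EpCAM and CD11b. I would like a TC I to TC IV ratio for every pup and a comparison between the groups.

Your ratio depends most on how you define its numerator. TC IV express enough RORγt for a reporter gate, but TC I are so dim that this gate drops roughly 40–50% of them. If antibiotics merely lowered RORγt expression, the ratio could fall without a single cell being lost.

Make two branches from live, single, CD45+, lineage-negative, CXCR6− events. Obtain TC IV through your normal RORγt+ MHCII+ branch. For TC I, take all MHCII-high, NCAM1+ events whatever their reporter signal, with the NCAM1 boundary set on a fluorescence-minus-one control.

Divide TC I events by TC IV events for each pup, then compare log ratios with litter as the experimental unit, since the dams received the treatment. To see which subset moved, calculate absolute numbers as events × (beads added ÷ beads acquired) ÷ fraction stained.

Show each pup's reporter-positive and reporter-negative TC I beside the total. Doubling the positive count would assume that treatment leaves expression untouched. If the treated pups have gut inflammation, validate the gate in them first, ideally by sequencing sorted reporter-negative cells.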